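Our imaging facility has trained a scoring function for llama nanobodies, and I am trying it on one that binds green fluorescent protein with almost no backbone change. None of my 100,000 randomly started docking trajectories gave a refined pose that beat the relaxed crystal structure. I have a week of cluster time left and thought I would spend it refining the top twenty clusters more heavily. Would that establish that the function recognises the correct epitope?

No, because heavier refinement cannot reach distant basins that your starts missed, and those could lie below the native. Spend the week on low-resolution, rigid-body replica exchange, which lets the nanobody repeatedly detach and rebind elsewhere. Run four independent simulations at three temperatures, aiming for about 25% swap acceptance. Refine every saved pose from the two colder levels whose interchain score is at most +10, using your native protocol. A clearly deeper wrong basin means failure. Accept the function provisionally on this complex only if the simulations converge and the native remains clearly lowest.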